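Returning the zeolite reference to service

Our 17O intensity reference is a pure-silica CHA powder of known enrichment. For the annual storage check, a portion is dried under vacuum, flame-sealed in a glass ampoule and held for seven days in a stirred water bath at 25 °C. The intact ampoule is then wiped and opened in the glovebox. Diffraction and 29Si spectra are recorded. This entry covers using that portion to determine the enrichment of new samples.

Use the recorded enrichment. Pure-silica zeolites stirred directly in liquid water can exchange up to about half their oxygen in a week, however hydrophobic they are and however normal their structural data look. Here the powder was sealed in glass, so the bath only controlled its temperature and no recalibration is needed.

1. Review the diffraction pattern and 29Si spectrum as usual, because they reveal structural damage.
2. Weigh the dry reference and each dry sample into matching rotors, because intensity depends on the amount of material.
3. Record 17O MAS spectra with the same short flip angle and an adequate recycle delay, so that the intensities are comparable.
4. Divide each integral by mass and scan count, to put all spectra on one scale.
5. For silica samples, multiply the sample-to-reference ratio by the recorded enrichment, since both contain the same amount of oxygen per milligram. Allow several percentage points of uncertainty.
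6. Return the reference to dry storage, so that its value remains valid for the next user.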